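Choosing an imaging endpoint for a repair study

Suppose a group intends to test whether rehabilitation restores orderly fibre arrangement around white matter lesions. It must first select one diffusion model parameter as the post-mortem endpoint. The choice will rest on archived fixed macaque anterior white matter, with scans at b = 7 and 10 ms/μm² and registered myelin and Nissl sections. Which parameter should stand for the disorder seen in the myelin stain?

A hasty analysis would select intra-axonal fraction, and the repair study would end up measuring compartment size while claiming to measure alignment. Regressing the signal on myelin dispersion alone in this tissue indicates, with almost complete confidence, that extra-axonal signal is replacing intra-axonal signal. Once the other stain metrics are included, the same data indicate fibre orientation dispersion.

The two candidates are easily confused. Their main difference lies in the spherical mean, the average signal over gradient directions, which shifts slightly when fractions change and stays put when fibres fan out. Meanwhile, a one-predictor slope absorbs the effects of everything correlated with that predictor. Disordered myelin tends to be sparser and to accompany higher Nissl dispersion. Either association might supply the misleading shift.

The endpoint should therefore be chosen as follows. First, calculate myelin density, myelin dispersion, Nissl density and Nissl dispersion for each voxel. Second, and most importantly, enter all four together as predictors of the spherical mean and of the anisotropy in each shell. Third, collect the myelin dispersion coefficients and compare them with the signal change predicted for each candidate parameter. Nissl dispersion is no replacement here, as it points to the fraction swap even in the combined fit.

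Fourth, graph the coefficients beside the winning prediction. The candidates share a total probability of one, so the least bad of several poor explanations can receive nearly all of it. A poor match should be described as unexplained, and a persisting mean shift reflects something other than dispersion.

If an earlier endpoint was chosen from a single regression, repeat both fits on the same voxels. A changed winner, or coefficients that move by more than their uncertainty, demonstrates shared variance without singling out the metric responsible.

Conventionally fitted dispersion correlates with myelin dispersion even without adjustment, so that familiar relationship need not be discarded. When the adjusted pattern matches its prediction, the group should adopt orientation dispersion as its endpoint.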